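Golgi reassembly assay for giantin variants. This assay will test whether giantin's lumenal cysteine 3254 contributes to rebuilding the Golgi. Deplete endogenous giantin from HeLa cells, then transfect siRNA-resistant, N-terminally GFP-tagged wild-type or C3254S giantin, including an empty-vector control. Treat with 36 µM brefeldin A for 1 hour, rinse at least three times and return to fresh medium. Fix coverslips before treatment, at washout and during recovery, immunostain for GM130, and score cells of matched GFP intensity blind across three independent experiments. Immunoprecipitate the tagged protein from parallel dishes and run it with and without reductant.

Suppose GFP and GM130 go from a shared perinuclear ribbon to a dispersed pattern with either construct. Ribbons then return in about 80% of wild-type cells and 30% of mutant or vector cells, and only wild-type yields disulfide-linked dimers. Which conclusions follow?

A mutant that never reached the Golgi would also fail to rescue, and giantin's C-terminal anchor lies close to the substituted residue. However, the pretreatment coverslips address this directly. C3254S shares the perinuclear ribbon with GM130, as wild-type does, in cells depleted of endogenous giantin. It then disperses with brefeldin A in the same way. Mistargeting would have appeared as ER or cytosolic GFP before treatment, so it does not explain the defect. Scoring at matched GFP intensity also makes unequal expression an unlikely cause.

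Recovery in about 80% of wild-type cells against 30% of vector cells shows that the tagged protein is functional and that giantin promotes reassembly. The mutant matches the vector, so it provides no detectable rescue. The remaining 30% represents recovery that occurs without functional added giantin over this period. The gels show that the disulfide-linked dimer depends on the same cysteine.

Cysteine 3254 is therefore dispensable for Golgi targeting and for the ribbon seen before treatment, but is needed for giantin to form disulfide-linked dimers and to support efficient ribbon reassembly after brefeldin A washout. Together, these results support a model in which the lumenal disulfide between giantin molecules helps rebuild the Golgi.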